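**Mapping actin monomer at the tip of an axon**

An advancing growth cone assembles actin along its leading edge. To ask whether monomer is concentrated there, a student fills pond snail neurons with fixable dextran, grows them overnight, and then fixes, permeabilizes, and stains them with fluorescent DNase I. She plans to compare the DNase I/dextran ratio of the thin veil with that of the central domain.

This ratio also counts probe attached to pointed ends and mitochondria. To measure their share, extract living sister neurons with 1% Triton X-100 in cytoskeleton-stabilizing buffer for 3–5 minutes, wash, fix, and stain identically. For each region, divide mean background-subtracted DNase I intensity in extracted cones by that in fixed-first cones, and report this fraction. Although filaments crowd the veil, the fraction can be greatest among the central organelles, so the plain ratio probably understates peripheral enrichment. Evidence for that direction is limited, and her own fractions will test it.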